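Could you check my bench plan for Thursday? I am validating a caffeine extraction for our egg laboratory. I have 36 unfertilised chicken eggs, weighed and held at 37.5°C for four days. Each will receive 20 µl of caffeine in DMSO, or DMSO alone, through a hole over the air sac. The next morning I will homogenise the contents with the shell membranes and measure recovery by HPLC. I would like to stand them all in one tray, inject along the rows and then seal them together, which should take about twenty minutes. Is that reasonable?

Yes, go ahead with the whole tray. Standing time is a concern when DMSO goes into the air sac of an egg containing a living embryo around day 4. In that case, even a few minutes blunt end up reportedly increases mortality, probably because the embryo floats just beneath the solvent, so each egg is sealed and laid down before the next is started. Your eggs are unfertilised. They contain no embryo to harm, and you are measuring chemical recovery, so that precaution would gain you nothing.

Assign the eggs randomly to blanks and spike levels, and label them. Candle to find the air sacs, disinfect the blunt ends and drill. Deliver 20 µl to each egg, keeping a separate syringe for the blanks, then seal the batch with paraffin. The eggs can stay upright overnight.

Include the membranes in the homogenate as planned, since some caffeine may remain on them. Calculate percentage recovery as 100 × (amount found − mean amount in blanks) ÷ amount added, and report its mean and spread at each level.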